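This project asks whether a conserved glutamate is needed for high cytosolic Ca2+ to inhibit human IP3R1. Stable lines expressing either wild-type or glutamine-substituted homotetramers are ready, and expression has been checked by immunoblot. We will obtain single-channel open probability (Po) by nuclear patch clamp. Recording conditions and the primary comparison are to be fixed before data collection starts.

An IP3R1 Ca2+ response curve depends on free ATP, whose EC50 is around 150 µM. At a saturating 5 mM, mutant and wild-type inhibition can look identical despite a real defect, and adjusting IP3 does not separate them.

Our primary comparison will therefore use 100 µM Na-ATP, 1 µM IP3 and no Mg2+. Chelator-buffered free Ca2+ will span 0.05 to 300 µM and be measured at each ATP level. Replication will be heaviest along the wild-type decline, expected above 10 µM, and we will extend the range if necessary.

Each limb will be fitted separately to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), with asymptotes A1 and A2, midpoint K and slope p. We will infer weakened inhibition if mutant Po is higher during the decline while activation is unchanged.

Secondary experiments will test ATP dependence at 5 mM, confirm differences at 10 µM IP3 and verify closure without IP3. Prior evidence is limited to one site and two ATP levels, so masking will be checked directly. Overlap at 5 mM will not overturn a difference at 100 µM.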